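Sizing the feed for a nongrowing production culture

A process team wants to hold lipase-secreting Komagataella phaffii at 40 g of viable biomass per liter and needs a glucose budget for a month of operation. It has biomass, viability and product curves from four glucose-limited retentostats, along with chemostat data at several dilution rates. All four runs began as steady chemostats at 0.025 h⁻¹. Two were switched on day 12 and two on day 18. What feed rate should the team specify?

Most people would average the four maintenance estimates and multiply by the target biomass, since every culture had passed five volume changes. That criterion, however, concerns replacement of the medium. Cells held longer in a slow chemostat can adapt differently to near-zero growth, even with too few extra generations for mutants to take over. In this yeast, roughly another week can nearly double maintenance and lower viability and biomass yield. The average may therefore describe neither pair.

1. Group the runs by chemostat duration. Dilution rate times hours gives 7.2 and 10.8 volume changes. Keep these groups apart throughout.
2. Fit each run's biomass accumulation using qS = μ/YXS + mS + qP/YPS. Here qS and qP are uptake and production per viable biomass, μ is growth rate, mS is maintenance, and YXS and YPS are maximum biomass and product yields. Include death, because the filter retains dead cells.
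3. Build an independent prediction from the chemostat data. Regress qS − qP/YPS against μ in moving windows of three dilution rates, and use the slow range where the parameters stabilize. If a run falls short, examine its chemostat duration, filter and feed.
4. Calculate the feed as qS times viable biomass, using the group whose history production will reproduce. At 40 g/L, each 1 mg/g/h of maintenance costs about 29 g of glucose per liter over 30 days. Add the demands of production and of growth to replace dead cells. If maintenance is twice the budgeted value, the feed supports roughly half the biomass when those other demands are small.
5. Write minimum and maximum chemostat durations into the specification. Switch at about seven volume changes after confirming steady state, and postpone inoculation if equipment will be late.

The evidence for this effect is limited to one strain and dilution rate, with no known threshold or mechanism. Compare replicated runs at two or more durations before allowing a wider window.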